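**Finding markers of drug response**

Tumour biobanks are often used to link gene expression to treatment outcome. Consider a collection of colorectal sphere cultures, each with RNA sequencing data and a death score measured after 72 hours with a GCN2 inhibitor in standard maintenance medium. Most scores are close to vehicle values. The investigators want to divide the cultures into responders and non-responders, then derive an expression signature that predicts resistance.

A signature inherits any errors in its labels. Maintenance medium often contains Y-27632, which can prevent core killing and make sensitive cultures appear resistant. Before modelling, retest negatives with drug and vehicle, each with and without this supplement, for 72 hours. Relabel those killed only after washout. Evidence is limited and varies across laboratories, making this local check essential.

Compact spheres need no imposed starvation, but killing apparently requires functional TP53, so record genotype. Verify drug activity through suppression of starvation-induced ATF4. Glutamine restriction remains exploratory because inhibition may then kill or protect.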